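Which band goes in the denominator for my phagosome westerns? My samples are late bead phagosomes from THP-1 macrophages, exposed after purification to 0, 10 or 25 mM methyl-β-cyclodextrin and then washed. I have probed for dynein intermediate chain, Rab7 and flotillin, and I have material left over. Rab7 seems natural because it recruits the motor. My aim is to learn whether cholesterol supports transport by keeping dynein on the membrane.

Rerun the gel with equal phagosome numbers, calculated from OD600 and a bead calibration curve, and report each unsaturated band on its own. Check extraction with filipin.

Neither candidate is a safe denominator. A short treatment can wash away about half of both Rab7 and flotillin without releasing dynein. Since the normalized value is motor retained over reference retained, you would get about 2 from an unchanged motor pool. Labs disagree on how general this is, so let your bead-matched lanes settle it for THP-1 cells.

Transport may still suffer, because dynein becomes less clustered. To see this, immunostain and blindly trace at least 20 phagosome perimeters per dose. Dispersal lowers the standard deviation along a trace and leaves its mean alone.

With fresh material, look for fewer movers, normal speeds and shorter optical trap stalls at matched force. Include treated motor-coated beads to rule out direct inhibition. Finally, distinguish dispersal from Rab7 depletion by testing purified lipophosphoglycan, after confirming that it breaks up clusters while sparing cholesterol, Rab7 and dynein.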